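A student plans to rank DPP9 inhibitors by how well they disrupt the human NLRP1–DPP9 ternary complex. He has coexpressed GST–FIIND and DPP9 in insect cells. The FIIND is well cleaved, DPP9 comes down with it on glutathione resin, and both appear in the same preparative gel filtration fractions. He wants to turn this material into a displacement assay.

**1. How does this copurification arise?**

FIIND binds DPP9 directly in a rapidly exchanging binary interaction. The ternary complex also needs a free UPA inserted into the active site. Cleaved FIIND holds its ZU5 and UPA together so tightly that it supplies too little.

**2. What would happen to the ranking?**

Potent compounds could look inactive, because there is almost no inserted UPA to displace. Binary binding survives even Val-boroPro.

**3. What should he do before testing compounds?**

He should express UPA separately, adding a third virus with SUMO fused directly to residue 1213. Cellular SUMO proteases then uncover the native N-terminus. After GST capture, tag cleavage and gel filtration, he should run the old and new preparations on SEC–MALS at 0.5–1 mg/ml. The old one should dissociate, leaving DPP9 dimer near 200 kDa. The new one should give a double peak whose front, fitted separately, is about 250–265 kDa. Findings differ among labs, so he should see this UPA-dependent species himself before ranking anything.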